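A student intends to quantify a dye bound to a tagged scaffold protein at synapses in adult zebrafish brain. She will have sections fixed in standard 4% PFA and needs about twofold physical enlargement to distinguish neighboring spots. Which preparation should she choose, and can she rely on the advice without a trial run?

**Which preparation should she try?** She should anchor lightly (0.033 mg/ml acryloyl-X), embed in 2.7 M acrylamide, 0.2 M sodium acrylate and 0.2 mg/ml bis-acrylamide, and move straight into pure water.

**What can she rely on?** This combination roughly doubles mouse brain without visible cracking, making the customary protease or hot SDS unnecessary there.

**What needs a trial?** Her own tissue does. Zebrafish performance isn't established, laboratories disagree, and another formulation typically cracks or distorts unsoftened brain in water. She should image one spare before and after, then adopt the unaltered recipe if it doubles evenly, intact and bright enough.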